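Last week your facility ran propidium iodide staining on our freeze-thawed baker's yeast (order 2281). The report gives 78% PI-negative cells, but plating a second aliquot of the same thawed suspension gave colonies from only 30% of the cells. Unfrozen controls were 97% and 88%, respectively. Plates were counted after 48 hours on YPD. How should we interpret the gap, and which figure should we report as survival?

Report the plate count as survival. Normalised to the unfrozen control, it is 34% (30/88). Give the PI result separately as membrane integrity, 78%, or 80% of control.

The assays measure different things. PI enters cells whose membranes are leaky at the time of staining, whereas forming a colony requires sustained division. Freeze-thawed cells can exclude dye yet be too damaged to divide, so PI commonly overestimates survival. Your controls differ by only 9 percentage points, against 48 after freezing, which points to freezing injury as the main cause.

The 30% could still be an underestimate. Injured cells often start growing late, so 48 hours may miss some colonies. If you still have the plates, return them to 30 °C and recount through day five. Injured cells are also more sensitive to dilution in water and to delays, so dilute in YPD or peptone saline and plate promptly. Finally, check under the microscope for clumping after thawing, since a clump gives only one colony.

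For the next run, stain and plate at the same time after thawing, using three independently frozen samples. Count total cells before and after freezing too, because cells that disintegrate drop out of both percentages. If late colonies appear, report the count once it plateaus. Otherwise, 34% stands, described as colony-forming survival relative to unfrozen controls.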